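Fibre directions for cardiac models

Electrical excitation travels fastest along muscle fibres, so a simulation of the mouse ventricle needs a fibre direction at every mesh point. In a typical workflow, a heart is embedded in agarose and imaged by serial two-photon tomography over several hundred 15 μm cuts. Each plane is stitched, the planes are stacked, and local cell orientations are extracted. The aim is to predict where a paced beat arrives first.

Nothing in this block has a known shape against which to check the stacking. Closely matching planes can accumulate a few hundred microns of mostly one-directional drift, skewing fibres and hence predicted conduction. This magnitude is known from one system only and must be measured locally.

Embed the heart with spherical fluorescent beads about 90 μm wide, whose successive cross-sections are concentric. Match their centres between planes i and j, then find all offsets d by minimising Σ[(x_i − x_j) − (d_i − d_j)]²/(σ_i² + σ_j²), where σ is centre uncertainty. Fix one offset at zero, repeat for y, and subtract before extracting orientations.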